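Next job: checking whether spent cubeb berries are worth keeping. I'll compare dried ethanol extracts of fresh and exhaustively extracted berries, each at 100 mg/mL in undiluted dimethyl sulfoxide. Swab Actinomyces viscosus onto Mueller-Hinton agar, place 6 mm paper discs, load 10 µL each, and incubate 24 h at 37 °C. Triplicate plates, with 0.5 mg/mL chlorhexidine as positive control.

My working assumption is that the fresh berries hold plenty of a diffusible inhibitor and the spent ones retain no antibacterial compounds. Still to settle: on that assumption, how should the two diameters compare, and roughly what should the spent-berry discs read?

A zone forms wherever material diffusing from the disc stays above its inhibitory concentration while the lawn establishes. Diameters include the paper, so no inhibition reads as 6 mm. Each disc carries 1 mg of extract and about 10 µL of dimethyl sulfoxide.

Could the solvent clear a zone by itself? It generally takes sustained concentrations of several percent or more to stop bacterial growth. It mixes freely with water and diffuses quickly, and 10 µL spread through the nearest 0.5 mL of agar is already down to roughly 2%. That is unlikely to leave a measurable halo. Both extracts carry the same amount, so it would not explain a difference between them either.

On my assumption, the fresh-berry discs should give clearly larger diameters, with the exact size depending on the inhibitor's potency and mobility. The spent-berry discs should read about 6 mm, with growth up to the paper's edge, and chlorhexidine should give a clear zone. I would then have no antibacterial reason to keep the spent berries.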